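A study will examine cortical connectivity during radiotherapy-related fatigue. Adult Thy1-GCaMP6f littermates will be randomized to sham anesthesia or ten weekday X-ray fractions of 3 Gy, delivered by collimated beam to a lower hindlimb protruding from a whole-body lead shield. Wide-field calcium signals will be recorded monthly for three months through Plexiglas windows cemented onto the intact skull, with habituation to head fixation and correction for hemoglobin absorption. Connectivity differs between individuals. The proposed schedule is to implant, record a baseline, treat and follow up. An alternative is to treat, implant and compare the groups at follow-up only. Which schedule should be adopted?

The camera records fluorescence through skull and Plexiglas, and correlations between regions are taken as cortical connectivity. Attributing a change to radiotherapy requires that the signal reflect neural activity and that treatment not alter the optical path in one group alone.

Could irradiation change a window that is already in place? Plastic and cement in a beam might discolor or alter the local dose, which would favor implanting afterward. Here, however, the beam is collimated onto a lower hindlimb and the head is inside a lead shield. The small scattered dose gives no credible reason to expect damage to the window or skull.

Could systemic effects imitate a neural change? Treatment might affect circulation, but hemoglobin correction addresses the main route by which that enters the fluorescence. Habituation limits the stress of head fixation, and the sham group accounts for repeated anesthesia.

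What about the implant itself? Surgery can cause inflammation, and windows can lose clarity over time. Yet the skull stays intact, both randomized groups undergo the same procedure, and such preparations are suited to months of imaging. Implanting first adds only a few weeks to the window's service, equally in both groups. Implanting afterward would place surgery and recovery in the period when fatigue is developing, and irradiated animals might recover differently from shams.

That leaves the step from a group difference to a treatment effect. Randomization makes either schedule valid, but connectivity varies between individuals, and a comparison made only at follow-up leaves all that variation in the noise. A baseline allows stable individual differences to be accounted for and shows how each mouse changes. Giving it up would probably cost precision while avoiding no hazard that this setup actually presents.

Adopt the proposed schedule as it stands: implant, record the baseline, treat and follow up.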